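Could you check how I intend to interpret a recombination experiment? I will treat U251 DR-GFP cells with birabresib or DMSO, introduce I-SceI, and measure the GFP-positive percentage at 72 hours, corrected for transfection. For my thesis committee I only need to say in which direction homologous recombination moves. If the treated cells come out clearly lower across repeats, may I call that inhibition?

Yes, you may. The reading that calls for suspicion is a signal that fails to fall, because fluorescence induced by a drug alone can offset a loss of repair. Birabresib does produce fluorescence without I-SceI in U251 cells carrying EJ2-GFP, the reporter for microhomology-mediated end joining.

Your reporter is DR-GFP, and you are asking only about the direction of a change that would be downward. Extra fluorescence cannot create a decrease. DR-GFP also does detect inhibition by birabresib in U251 cells, and the plasmid recombination assay agrees with it.

Keep the plan as it is:

1. Treat the birabresib and DMSO cultures side by side, and give both the same I-SceI transfection.
2. Harvest together at 72 hours and apply the same gates.
3. Make your usual transfection correction, and express the drug value relative to DMSO within each repeat.

This question needs no change of assay. If the values are consistently lower, tell your committee that birabresib inhibits homologous recombination in these cells.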